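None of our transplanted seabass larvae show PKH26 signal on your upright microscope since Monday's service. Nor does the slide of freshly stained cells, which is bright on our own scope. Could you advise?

The fault is almost certainly in our microscope, since your control slide is bright on yours, so please don't discard any larvae or restain. Most likely a filter cube or shutter was left in the wrong position during the service.

Put your slide on at 10x, open the fluorescence shutter, and select the TRITC or Cy3 cube, which suits PKH26 (excitation 551 nm, emission 567 nm). Then see whether green light reaches the slide, without looking into the beam.

If there is none, check that the lamp is on, the field diaphragm is open and the neutral density filters are out. Darkness in every channel points to the lamp, shutter or light guide, which we would need to fix. If the light is another colour, try each turret position, as the cubes may no longer match their labels.

If it is green, look through the eyepieces with the light path set to them. Visible cells mean the camera port or software settings have changed, so check the port selector and exposure. No cells suggests a wrong emission filter or poor lamp alignment, so send us what you saw for the engineer.

Meanwhile, score any time-critical larvae on your own scope, keeping fixed ones dark at 4 °C. Rescore everything examined here since Monday, as those negatives are unreliable.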